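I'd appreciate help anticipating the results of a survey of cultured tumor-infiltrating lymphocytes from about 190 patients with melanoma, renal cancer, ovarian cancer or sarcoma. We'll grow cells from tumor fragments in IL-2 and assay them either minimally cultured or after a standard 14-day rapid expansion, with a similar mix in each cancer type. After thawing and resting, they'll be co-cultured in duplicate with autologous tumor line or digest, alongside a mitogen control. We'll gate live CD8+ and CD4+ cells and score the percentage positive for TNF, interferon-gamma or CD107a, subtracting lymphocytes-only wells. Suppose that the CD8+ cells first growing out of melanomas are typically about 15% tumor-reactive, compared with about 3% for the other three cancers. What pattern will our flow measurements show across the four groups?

I picture a tumor-reactive CD8+ cell leaving its fragment and dividing in IL-2. If it enters rapid expansion, it spends two weeks responding to anti-CD3 and feeders alongside bystanders. Having been chronically stimulated in the tumor, it may divide more slowly or lose some function, so its clone's share could fall. Still, it keeps its receptor, and expanded cells generally remain able to degranulate or make cytokines, any one of which counts here. Erasing a fivefold gap would require melanoma cultures to lose about 80% of their reactive share while the others lost none. With a similar mix of culture stages in each group, I expect only moderate, broadly shared losses.

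The cell is then frozen and thawed, leaving it briefly sluggish, but resting restores much of its responsiveness, and dead cells are gated out. Over the next hours it meets autologous tumor, exposes CD107a and makes cytokines, retained by the usual secretion block. Could it fail to find its antigen? A drifted line or tumor-poor digest would hide some reactive cells, but this would have to affect melanoma severely and selectively to change the ranking, and nothing suggests that. In the lymphocytes-only well, the rested cell should stay quiet, so subtraction removes little real signal.

I expect melanoma to show clearly the highest CD8+ reactivity, roughly 10–15%, with renal cancer, ovarian cancer and sarcoma clustered around 2–3%. Expanded samples may read somewhat lower and individual patients will overlap, but the severalfold difference should survive. The CD4+ pattern cannot be inferred from this premise.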